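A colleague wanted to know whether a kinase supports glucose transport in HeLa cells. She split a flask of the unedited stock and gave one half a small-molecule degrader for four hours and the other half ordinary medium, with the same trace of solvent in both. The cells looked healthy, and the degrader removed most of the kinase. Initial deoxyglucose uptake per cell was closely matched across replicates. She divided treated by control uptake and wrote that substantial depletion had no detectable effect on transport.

Keep the treated-to-control ratio and report it with its confidence interval. Such a ratio can hide a defect when the control is an engineered line whose tag, regulatory cassette or selection history has already reduced transport, and then a separate parental comparison is needed. Here the cells came from the unedited stock, so the control already is the parent, making its native kinase at the normal level. No additional baseline is required. Her conclusion stands as worded, since it leaves open that the remaining kinase may be enough.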